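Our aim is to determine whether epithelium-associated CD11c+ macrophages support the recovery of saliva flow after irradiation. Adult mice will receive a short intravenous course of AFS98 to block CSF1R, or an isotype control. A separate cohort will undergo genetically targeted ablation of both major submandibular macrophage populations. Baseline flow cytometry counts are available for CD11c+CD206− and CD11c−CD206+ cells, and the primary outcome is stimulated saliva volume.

Attribution to CD11c+ cells will depend on first showing that our regimen spares CD206+ cells. Although both populations require CSF1R during development, short blockade can affect them unequally. Sparing is inconsistent across laboratories, and dose, route, sex, timing and gating remain untested explanations. Intravenous delivery therefore guarantees nothing.

A few irradiated mice per antibody arm will undergo the exact schedule before the main cohort is finalized. For each subset, retention will be calculated as treated cells per gland divided by isotype cells per gland. Totals would conceal the minority population, and percentages could rise despite real losses. Sections stained for F4/80 and CD163 will show whether low recovery reflects depletion or poor extraction. Until then, cell collection budgets will assume 0.1 retention for both.

If counts and imaging confirm sparing, a saliva defect shared with the ablation cohort will implicate CD11c+ cells. It will not exclude a contribution from CD206+ cells, whose activity may also change. If both subsets fall markedly, we will report the effect of broad macrophage depletion.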